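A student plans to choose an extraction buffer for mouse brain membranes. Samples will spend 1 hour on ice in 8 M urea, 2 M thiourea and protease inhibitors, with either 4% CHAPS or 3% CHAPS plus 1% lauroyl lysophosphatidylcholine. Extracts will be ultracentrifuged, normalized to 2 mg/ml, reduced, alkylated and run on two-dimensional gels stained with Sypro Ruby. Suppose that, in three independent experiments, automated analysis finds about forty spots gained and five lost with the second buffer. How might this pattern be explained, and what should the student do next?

A membrane protein must leave the bilayer, escape the ultracentrifuge pellet, stay soluble during focusing and enter the second gel before it becomes a spot. Lysophosphatidylcholine could help at each stage, since its flexible acyl chain covers hydrophobic surfaces differently from the rigid steroid of CHAPS.

The second buffer also contains less CHAPS, which might itself change the spots. However, 3% is about 49 mM, still far above the concentration at which micelles form, and total detergent remains 4%. This modest reduction might leave a few marginal proteins in the pellet, but is unlikely to produce forty gains.

Normalization also matters, because extra extracted protein dilutes everything else and can push faint spots below detection. That could explain some of the five losses. Finally, one protein can form several spots through charge modification, although cold extraction and identical processing make buffer-specific modification unlikely.

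The likeliest explanation is therefore improved solubilization by the lysolipid mixture. The student should provisionally adopt it, confirm the changed spots on the images, and identify them by mass spectrometry to establish how many are distinct membrane proteins. A 3% CHAPS-only comparison would refine the mechanism, but is unnecessary for choosing between these buffers.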